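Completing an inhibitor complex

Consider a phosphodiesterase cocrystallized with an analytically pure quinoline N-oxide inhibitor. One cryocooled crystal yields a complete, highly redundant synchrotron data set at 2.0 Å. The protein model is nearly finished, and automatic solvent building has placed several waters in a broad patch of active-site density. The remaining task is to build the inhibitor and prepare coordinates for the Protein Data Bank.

The ligand's connectivity must be read from the map, because an irradiated crystal need not contain what was added. A quinoline N-oxide can rearrange so that its oxygen sits on carbon, with the 2-quinolone the likeliest product. Restraints copied from the synthesis conceal this by enforcing plausible geometry.

Clear the waters from the site and compute a difference map before building the ligand. Establish the ring orientation from its outline and substituents, testing the flipped alternative. Then make the decisive observation: does the oxygen density project from nitrogen or from the adjacent carbon? The positions lie about 2.6 Å apart. Inspect both, since an empty position at nitrogen could mean either loss or transfer.

Where transfer is plausible, run matched refinements with a separate dictionary for each isomer. Prefer the model with cleaner local difference density, an oxygen B-factor close to the ring's, and suitable hydrogen-bond partners. A mixture requires density at both sites.

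The radiation explanation rests on limited evidence. Growth of the new peak from early to late frames supports it, whereas no change is inconclusive. Deposit the observed species and name the added one. When the density cannot discriminate, use the supplied compound and record the doubt.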